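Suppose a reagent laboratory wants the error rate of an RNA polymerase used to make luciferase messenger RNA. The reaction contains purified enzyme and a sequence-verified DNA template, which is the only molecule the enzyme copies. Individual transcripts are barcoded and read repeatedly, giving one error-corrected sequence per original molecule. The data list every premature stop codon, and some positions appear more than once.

Repeated stops need merging when a mutant molecule can leave descendants, as defective viral genomes can within a host. Here only the DNA is copied, so no transcript passes on its error, and every occurrence counts.

Let μ be the error rate per nucleotide. If the three wrong bases are equally likely, each appears with probability μ/3. With T possible stop-creating substitutions across all transcripts, we expect Tμ/3 stops. Setting this equal to the full observed count N, repeats included, gives μ = 3N/T. Merging matches would throw away real errors.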